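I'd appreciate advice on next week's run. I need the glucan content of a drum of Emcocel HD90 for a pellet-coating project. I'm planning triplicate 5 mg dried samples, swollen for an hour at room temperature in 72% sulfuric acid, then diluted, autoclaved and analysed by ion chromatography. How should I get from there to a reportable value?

That swell can leave this grade partly undissolved, so glucan reads low. Include Avicel PH-101, centrifuge for residue, and compare sugars (hexoses × 0.90, pentoses × 0.88) with dry mass before normalising hides any gap. If yours resists, ball-mill it and swell for four hours.

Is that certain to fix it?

No. It recovers considerably more glucose, but the evidence covers one batch, and about 6–7% of the mass stays missing. Compare both treatments on yours. Adopt the longer one if glucose rises while xylose and mannose hold, and report the shortfall.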